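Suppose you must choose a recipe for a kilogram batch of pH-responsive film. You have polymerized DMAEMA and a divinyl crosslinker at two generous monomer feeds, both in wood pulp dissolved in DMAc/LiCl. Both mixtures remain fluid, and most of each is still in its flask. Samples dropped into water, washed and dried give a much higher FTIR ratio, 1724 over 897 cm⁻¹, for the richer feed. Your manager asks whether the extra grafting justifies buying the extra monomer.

Remeasure both recipes with the microgel removed before ordering anything. Even fluid mixtures can carry crosslinked PDMAEMA particles, which get locked into precipitating cellulose and can supply most of the apparent grafting. Your extra monomer might just be making particles. Keeping water away, bring 10 mL of each mixture to 50 mL with DMAc/LiCl. Spin at about 1,450 × g for ten minutes, then filter the upper liquid through a 10–16 µm frit. Precipitate the filtrates in water, wash, dry and repeat the FTIR. Base your purchase on those ratios, expecting that the gap may narrow.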